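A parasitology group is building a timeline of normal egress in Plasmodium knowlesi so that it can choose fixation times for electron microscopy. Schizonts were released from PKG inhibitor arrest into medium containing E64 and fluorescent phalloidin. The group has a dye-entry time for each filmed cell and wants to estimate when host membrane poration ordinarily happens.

Most people would average those times, since E64 blocks a later step. But each observation is T + D, the normal poration time plus any drug-induced delay, and seeing poration does not establish that D is zero. In P. falciparum, D can rival T, affects vacuole rupture too, and may differ between lines. Averaging cannot remove it. Therefore measure T and choose fixation times without E64, bounding unresolved poration by host rupture. Even falciparum reports are mixed, so check for the delay in P. knowlesi with a separate E64 arm.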